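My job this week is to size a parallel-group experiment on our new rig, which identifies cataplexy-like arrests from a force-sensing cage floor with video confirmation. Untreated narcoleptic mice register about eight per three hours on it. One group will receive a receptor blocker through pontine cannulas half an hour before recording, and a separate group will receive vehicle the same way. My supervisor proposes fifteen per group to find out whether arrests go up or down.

Changing the sensor and using separate groups still leaves the implant and infusion, which together can erase about nineteen arrests in twenty. Intraperitoneal saline would spare them, but we need local delivery. I will pencil in 8 × 0.05 = 0.4 per mouse, giving just six arrests across the whole control group instead of 120. A big rise could show, but a fall would hardly register. Since support for that multiplier is slim, I will measure pilot animals intact, implanted and vehicle-infused, and promise no test of suppression unless control counts improve.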